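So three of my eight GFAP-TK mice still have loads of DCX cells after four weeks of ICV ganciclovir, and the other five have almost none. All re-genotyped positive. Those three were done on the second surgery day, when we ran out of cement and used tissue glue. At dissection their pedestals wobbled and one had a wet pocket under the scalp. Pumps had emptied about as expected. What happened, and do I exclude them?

Most likely the glue failed and the cannulas lifted out of the ventricle, sending ganciclovir under the scalp. Tissue glue holds poorly on skull, and pumps empty at the same rate wherever the outlet is.

Check these in order:

1. Look at the tracks in serial sections. A shallow or enlarged track supports movement, although one reaching the ventricle doesn't exclude later lifting.
2. If you kept the assemblies, push dye through them. A loose tubing joint could also explain the wet pocket.
3. If those look fine, check that day's coordinates and drug preparation. Staining for Ki67 helps show whether progenitors were still dividing.

Yes, exclude them from the main ablation comparison as delivery failures, based on the loose pedestals rather than the DCX counts. Apply that rule to every group, including controls, ideally blind to outcome. Report that it was decided afterwards and show the results with and without them. Don't reuse them as controls, since they may have been partly dosed.

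Next time, scrape and dry the skull, use dental cement with an anchor screw, and leave slack in the tubing for neck movement. Postpone surgery if the cement runs out. At termination, inject a little dye through the catheter before disturbing the pedestal to confirm ventricular delivery.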